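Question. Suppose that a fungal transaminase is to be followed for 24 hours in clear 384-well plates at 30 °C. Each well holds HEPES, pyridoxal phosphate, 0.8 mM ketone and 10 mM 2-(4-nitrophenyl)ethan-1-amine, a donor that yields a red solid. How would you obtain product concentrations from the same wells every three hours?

Model answer. The substance that reports the reaction does not dissolve. Particles scatter light and settle unevenly, so their absorbance depends on where they lie as well as on how much has formed. Upright wells will therefore give only rough values, which could be high or low and could distort the curve.

This particular solid is known to collect on adhesive as a transparent layer. Seal with optically clear adhesive PCR film, take a baseline, and shake film side down. At each time point, turn the plate upright, read at 440 nm through the attached film, and invert again. Never replace the film, since it carries the accumulated signal.

The method is established for 200 µL in 96-well plates, and in narrower wells the liquid may not drop onto the seal. Before running samples, confirm that it touches the adhesive, that nothing leaks, and that identically handled 0.1–1.0 mM pyruvate standards, reacted to completion, give a straight line.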